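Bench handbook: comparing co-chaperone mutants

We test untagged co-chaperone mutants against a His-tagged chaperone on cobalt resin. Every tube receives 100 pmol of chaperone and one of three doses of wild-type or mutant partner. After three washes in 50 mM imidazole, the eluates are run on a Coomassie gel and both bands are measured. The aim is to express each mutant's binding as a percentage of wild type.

1. Fix the resin volume, washes and fraction loaded, as well as chaperone input, so that lanes are directly comparable.
2. Include chaperone alone to measure its retention, and each partner alone at every dose to measure background.
3. Convert bands to pmol using each protein's own standards on the same gel, because proteins stain differently.
4. Calculate bound partner = partner recovered with chaperone − partner recovered without it. Report bound mutant / bound wild type at matched doses.
5. **Do not automatically divide by the chaperone band.** Imidazole can strip tagged protein from the resin, and a bound partner sometimes helps it stay. Wild type then gets the larger denominator, which makes mutants look less defective.
6. Plot chaperone recovery separately across independent replicates. Divide by it only if it matches the chaperone-only control apart from random scatter, since a consistent change with dose or variant disqualifies it as a loading control.
7. Confirm defects with another capture method. These values reflect retention as well as binding, so they are semiquantitative.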